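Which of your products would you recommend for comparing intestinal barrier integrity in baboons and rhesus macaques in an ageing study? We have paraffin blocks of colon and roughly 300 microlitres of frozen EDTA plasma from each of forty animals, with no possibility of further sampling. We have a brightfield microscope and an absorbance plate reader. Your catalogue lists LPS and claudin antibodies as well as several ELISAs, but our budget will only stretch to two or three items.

I would choose a claudin-3 antibody, an LPS core antibody and a soluble CD14 ELISA. Together they assess tight junctions, bacterial products in the mucosa and the systemic response, using DAB staining and your plate reader. If you can only afford two, drop the LPS antibody, which is the hardest to optimise.

Soluble CD14 needs only a few microlitres of plasma but is not gut-specific. I-FABP is the alternative if enterocyte damage matters more, although it uses more plasma and mainly reflects the small intestine.

Before ordering, confirm suitability for both species and for paraffin sections or EDTA plasma. Forty duplicates plus standards fill one plate, so allow extra wells to check dilution linearity in each species. Aliquot at first thaw, and compare age trends within species, since cross-reactivity may differ. Colonic LPS can also be high with an intact barrier, as in African green monkeys. Baboons may differ, so check claudin-3 continuity before calling either species leakier.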